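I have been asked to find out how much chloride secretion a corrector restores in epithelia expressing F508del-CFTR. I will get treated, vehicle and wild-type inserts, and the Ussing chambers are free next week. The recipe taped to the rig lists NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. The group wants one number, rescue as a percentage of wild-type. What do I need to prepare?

I need a different saline, because this one lacks phosphate. Without it, rescued current shrinks, roughly 2.5- to 4-fold with lumacaftor, while wild-type current holds. My percentage would come out low despite perfect-looking controls.

I will put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, cut KCl by 4.9 mM, and set pH 7.4 at 37°C. Sodium must stay on the apical side, since phosphate's benefit depends on it. Then I can record all three groups in that solution and report 100 × corrected/wild-type CFTRinh-172-sensitive current, with vehicle alongside.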